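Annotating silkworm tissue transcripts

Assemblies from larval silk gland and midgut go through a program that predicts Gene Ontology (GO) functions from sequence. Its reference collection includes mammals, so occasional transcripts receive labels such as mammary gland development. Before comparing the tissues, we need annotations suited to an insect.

1. Leave forbidden branches uncut at the outset. Broad terms sometimes have narrower taxon limits than their descendants or regulators have in practice, so wholesale pruning can erase curated biology. This is known from plants, and you should tally the cases in insects yourself.
2. Seed an allowed list with experimental terms from all insects, plus insect-only terms. Fruit fly research supplies much that silkworm records lack.
3. Extend the list to all ancestors, tracking their origins for later review.
4. Open the evidence for each taxon violation. Accept authentic insect biology, refuse manually coded entries that appear to be predictions, and regenerate the ancestors.
5. Substitute the nearest allowed ancestor on each upward route for every unlisted prediction. This salvages information that discarding would waste. Several substitutes may result, all provisional, so preserve the initial call.
6. Audit dropped experimental records, leftover vertebrate labels and excluded but valid functions, since the list reflects only what has been studied. Any accuracy gain is unproven until checked on experimental annotations you set aside.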